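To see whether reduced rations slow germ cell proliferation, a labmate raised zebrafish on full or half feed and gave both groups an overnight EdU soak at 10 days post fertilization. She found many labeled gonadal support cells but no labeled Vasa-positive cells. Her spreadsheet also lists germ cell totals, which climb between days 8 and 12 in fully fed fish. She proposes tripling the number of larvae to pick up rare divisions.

More larvae are unlikely to help. Her own totals show that the fully fed germline is growing, so an absence of label points to a failed assay. EdU soaking can miss these cells even when adjacent support cells label readily. This does not seem to happen in every laboratory, which makes it worth confirming the rise in a second clutch.

I recommend switching the germ cell readout to phospho-histone H3 (pHH3). She may expect a mitotic marker to be too sparse, but with amplification and inclusive scoring, positives can be plentiful at day 10.

She should fix overnight in 4% paraformaldehyde at 4°C and hold the larvae in methanol at −20°C for at least 16 hours. After rehydration, proteinase K and blocking, she should stain for Vasa and pHH3, detecting the latter with tyramide. Any germ cell with signal filling its nucleus counts, including those in prophase.

The value to compare between rations is 100 × pHH3-positive germ cells / all germ cells in each gonad. It is only a relative measure, and it can change severalfold within two days, so sampling must be tightly matched.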